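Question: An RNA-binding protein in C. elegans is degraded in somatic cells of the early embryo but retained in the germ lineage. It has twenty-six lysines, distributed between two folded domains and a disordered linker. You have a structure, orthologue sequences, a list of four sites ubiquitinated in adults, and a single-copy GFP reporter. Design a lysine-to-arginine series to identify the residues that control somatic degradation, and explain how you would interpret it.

Model answer: With so many candidates, it is tempting to alter them wholesale and follow up only the groups that respond. This assumes that adding changes cannot erase an effect. In any system whose parts depend on each other, it can, and the useful change is then thrown away with its companions.

Here a heavily substituted RNA-binding fold might be unstable, and so be lost from somatic cells even with its normal degradation blocked. That domain would be wrongly dismissed. This possibility needs checking in the worm. The precedent is a plant linker histone, where the reason for the masking remains uncertain.

In that histone, a block mutant can disappear on schedule although one of its substitutions alone causes persistence. I would therefore never exclude a domain on a negative block. I would make the four ubiquitinated sites as singles and as one set, turning to conserved, exposed lysines next and keeping changes per fold few.

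For each mutant, I would compare abundance with wild type before somatic degradation and in the germ lineage. Low signal would make a negative uninformative, while normal signal would not exclude masking. I would score stage-matched embryos from independent lines, and split any persistent set into the suspected site alone and the remainder.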